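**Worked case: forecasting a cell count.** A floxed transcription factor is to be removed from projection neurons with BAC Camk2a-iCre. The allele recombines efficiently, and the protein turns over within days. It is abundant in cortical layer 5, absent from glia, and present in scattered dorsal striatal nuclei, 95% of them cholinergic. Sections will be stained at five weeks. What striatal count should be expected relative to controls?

The forecast depends on a rare cell type lying outside the driver's reach. Descriptions of drivers mostly reflect the abundant cells, among which a labeled minority is easily missed. Recombination is also irreversible, so it records passing expression that adult staining would never reveal.

Here the minority is the cholinergic interneurons, under 2% of striatal neurons but nearly all of those being counted. Anyone who assumed that they were spared would forecast an almost unchanged count, and might dismiss the nearly empty sections as failed staining.

The size of the loss has to come from knowledge of this particular line, which recombines in about 80% of these interneurons. The fraction of positive nuclei remaining is 1 − f × r, where f is the cholinergic share of positive cells and r is the recombined share of cholinergic cells. This gives 1 − 0.95 × 0.8 = 0.24, and an efficient locus may push the loss toward 90%. Confirm r in a reporter cross stained for choline acetyltransferase (ChAT). Then count positive nuclei per square millimeter in matched sections from knockouts and Cre-negative littermates. Count ChAT-positive cells separately, since an unchanged density indicates deletion in surviving neurons.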